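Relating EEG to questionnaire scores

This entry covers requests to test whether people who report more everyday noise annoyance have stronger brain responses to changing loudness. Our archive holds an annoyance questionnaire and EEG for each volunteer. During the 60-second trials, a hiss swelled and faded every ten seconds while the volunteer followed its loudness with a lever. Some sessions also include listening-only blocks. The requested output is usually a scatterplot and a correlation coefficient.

The correlation is interpretable only if the EEG score reflects the sound. Continuous rating can add harmonics with little effect on the fundamental, so a conventional harmonic sum could link annoyance to how people perform the lever task.

1. Choose 0.1 Hz alone as the default measure, at Cz and its neighbors with an average reference. Deciding beforehand keeps the questionnaire from influencing the choice.
2. Confirm a high-pass cutoff near 0.02 Hz or below, because higher settings can weaken the signal.
3. Look for brief responses to each swell and remove them identically in all blocks, because their repetition mimics an oscillation. From trial s0, make s1 with a 0.5-second moving mean. Make s2 by applying a 2-second median filter and then a Gaussian (1-second full width at half maximum) to s1. Retain s0 − s1 + s2. Adjusted windows must remain much shorter than a cycle.
4. Fourier transform each six-cycle trial without padding, and average log power to obtain L. Calculate L(0.1) − [L(0.083) + L(0.117)]/2, which corrects for background activity.
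5. Calculate |mean(exp(iφ))| from the trial phases at 0.1 Hz, because a stimulus-locked response should have consistent timing.
6. Compare lever and listening-only blocks frequency by frequency. Use a harmonic only if it survives in listening-only blocks, and measure it there. Where those blocks are missing, list harmonics separately as possibly task-related. Mark the fundamental as provisional too, since its independence from rating rests on little evidence.
7. Before opening the questionnaires, confirm that scores exceed zero across volunteers and that coherence exceeds a random-phase null. Cleaned responses to sound may well fail. If they do, report no reliable response and omit the correlation. Do not rescue it with harmonics.
8. If both checks pass, correlate the scores with annoyance. Avoid calling them hearing sensitivity, because they have not been validated for that purpose.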